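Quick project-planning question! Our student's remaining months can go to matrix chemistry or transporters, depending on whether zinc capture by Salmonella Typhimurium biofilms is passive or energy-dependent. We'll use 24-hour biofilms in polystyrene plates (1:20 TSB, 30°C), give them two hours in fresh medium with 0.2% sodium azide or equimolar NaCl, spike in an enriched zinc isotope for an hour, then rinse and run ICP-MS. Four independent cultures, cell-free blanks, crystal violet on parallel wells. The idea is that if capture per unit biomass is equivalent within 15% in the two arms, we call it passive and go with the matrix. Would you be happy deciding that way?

Equimolar NaCl covers the added sodium, the blanks cover zinc sticking to polystyrene, and crystal violet should catch substantial biofilm loss. The enriched isotope separates new capture from zinc already present. My concern is with what equal capture would mean, because that depends on the azide cells actually running out of energy.

A cell in this biofilm has spent a day exhausting dilute broth. Then fresh medium arrives, bringing roughly 0.7 mM glucose if this is standard TSB, along with about 30 mM azide. Respiration is impaired, although cytochrome bd is relatively tolerant of azide. But Salmonella can ferment, so the cell takes up the new glucose and makes ATP through glycolysis. It may stop growing while still having enough to run ZnuABC, which uses ATP directly. Whether the glucose lasts until the isotope arrives two hours later depends on the biomass, and a thin, inhibited biofilm could plausibly have some left.

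Both arms could therefore import similar amounts of zinc through active transporters, land within 15%, and send the student to the matrix for the wrong reason. Four independent cultures would simply reproduce that result. A large drop with azide would be suggestive, but equivalence is the outcome you intend to act on, and it is the ambiguous one.

I would not decide on the design as written. Make the inhibited arm with azide in glucose-free TSB at the same dilution, keeping glucose in the NaCl control. That removes the main fermentable fuel while leaving the peptides and phosphate that bind zinc essentially matched. Since the soy digest still supplies some carbohydrate, measure ATP in parallel wells at the start and end of the isotope hour, before paying for ICP-MS. If ATP stays at a small fraction of control, say below a tenth, run the comparison and choose the matrix if the confidence interval fits within your margin. If ATP remains substantial, lengthen the depletion until it falls, and only then let the zinc result assign the student's project.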